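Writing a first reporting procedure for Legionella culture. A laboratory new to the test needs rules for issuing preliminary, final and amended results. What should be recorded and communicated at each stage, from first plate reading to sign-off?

Issue a preliminary report when a finding could prompt action, a final report once incubation and confirmation are complete, and an amendment whenever an issued final report changes. Agree action levels and out-of-hours contacts with clients beforehand.

At each reading, typically day 3 or 4, day 7 and day 10, record the date, analyst, medium, treatment, dilution, suspect counts, background growth and colonies picked. Telephone presumptive results above action levels that day, logging who was told and when. Follow up in writing, marked "preliminary, unconfirmed, count may change". Avoid preliminary negatives, since some species grow late.

The final report should give sample identity, collection, receipt and test dates, method, volume examined, CFU per litre, detection limit, species or serogroup where determined, and any deviations. Report negatives as "not detected" with that sample's limit. If overgrowth prevents reading, report the result as inconclusive and request a resample. An authorised reviewer should check controls, confirmations, calculations and transcription before signing, and make any legally required notification.

An amended report needs its own identifier, a reference to the original, what changed, why and who approved it. Retain both versions, and telephone if the change affects action.

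Before going live, run a mock high count through the procedure on a Friday afternoon to expose gaps in the contact list.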